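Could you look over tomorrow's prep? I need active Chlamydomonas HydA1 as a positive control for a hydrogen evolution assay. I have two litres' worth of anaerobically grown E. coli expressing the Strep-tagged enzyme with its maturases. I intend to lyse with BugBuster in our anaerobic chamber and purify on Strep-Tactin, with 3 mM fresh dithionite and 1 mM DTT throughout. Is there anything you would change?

Go ahead as written. Detergent lysis is a concern with multisubunit [FeFe]-hydrogenases, which can come off the column almost inactive. For those, I would default to sonication with DTT, plus flavin mononucleotide if they carry flavin. Your enzyme is HydA1, a single subunit without flavin that stays highly active after BugBuster treatment, so you have no reason to switch. Lyse, clarify and load the Strep-Tactin column as usual. Keep the dithionite fresh, since HydA1 reportedly fades faster without it, and measure activity per milligram before using the batch as your control.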